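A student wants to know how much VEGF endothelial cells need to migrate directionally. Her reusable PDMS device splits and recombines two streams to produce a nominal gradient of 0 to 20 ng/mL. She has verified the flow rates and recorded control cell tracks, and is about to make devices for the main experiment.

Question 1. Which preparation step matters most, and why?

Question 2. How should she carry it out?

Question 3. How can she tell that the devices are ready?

**Answer 1.** She should apply a protein-repelling MPC polymer, Lipidure-CM5206, from a 1:9 mixture by volume of absolute ethanol and chloroform. Unprotected PDMS can strip VEGF from dilute medium. Ethanol by itself looks like the sensible solvent because it hardly swells the device, yet the resulting surface can adsorb protein as though it had never been coated. Chloroform probably opens the PDMS network enough for chains to enter and be held when it contracts. This blocking remains after several ethanol washes and heat sterilisations.

**Answer 2.** She finishes plasma bonding and moves to a fume hood. A 0.5 wt% solution requires a polymer mass of 0.005/0.995 times the solvent mass. Thus 1.5 mL ethanol and 13.5 mL chloroform, together weighing 21.3 g, take 107 mg.

Using glass and PTFE equipment, she tries a brief fill on a practice device and checks for buckling or peeling. Having chosen a contact time, she fills and empties the real channels, sparing surfaces where cells must adhere. She dries them until their size is back to normal and their mass levels off, because retained solvent damages cells. A night of venting and then vacuum is reasonable, though unproven. Sterilisation and a buffer rinse come last.

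**Answer 3.** She takes three matching channels: one uncoated, one coated from ethanol, and one coated from the mixture. Each receives 0.2 mg/mL FITC-BSA in medium for three hours, at 5 µL/min if 1 mm wide and 200 µm deep. After a water rinse, she records confocal wall intensities under fixed settings and calculates (coated − background)/(uncoated − background). A value near 1 means no protection, as expected for ethanol alone. She repeats this after cleaning.

Evidence for the recipe is sparse and concerns albumin, so she must also measure how much VEGF reaches the outlet at her working concentration.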